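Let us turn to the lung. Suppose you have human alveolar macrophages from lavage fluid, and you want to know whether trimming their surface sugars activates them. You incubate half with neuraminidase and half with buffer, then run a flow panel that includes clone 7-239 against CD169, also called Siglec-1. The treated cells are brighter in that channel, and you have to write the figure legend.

Write "CD169 was upregulated" and you may be claiming new receptor where there is none. Siglec-1 binds sialic acids on its own membrane. Each bond is weak, but those sugars are crowded close by, and they can hinder even a nanomolar antibody. Remove them and you should expect more 7-239 staining.

So bring in clone 7D2. It also recognizes the terminal domain and blocks ligand, yet it responds only slightly to desialylation, making it your better guide to quantity.

First confirm that the enzyme lowered MAL-II staining. Titrate each antibody on both halves, and stain in separate tubes. Subtract background, take treated over buffer median for each clone, and divide the 7-239 fold change by the 7D2 fold change. If that rough index stays above one across repeats while 7D2 barely moves, your legend should say "increased accessibility." If both climb substantially, measure abundance by surface biotinylation and immunoblotting.

Our knowledge here rests on one engineered mouse line, so these controls must establish whether lung macrophages behave alike.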